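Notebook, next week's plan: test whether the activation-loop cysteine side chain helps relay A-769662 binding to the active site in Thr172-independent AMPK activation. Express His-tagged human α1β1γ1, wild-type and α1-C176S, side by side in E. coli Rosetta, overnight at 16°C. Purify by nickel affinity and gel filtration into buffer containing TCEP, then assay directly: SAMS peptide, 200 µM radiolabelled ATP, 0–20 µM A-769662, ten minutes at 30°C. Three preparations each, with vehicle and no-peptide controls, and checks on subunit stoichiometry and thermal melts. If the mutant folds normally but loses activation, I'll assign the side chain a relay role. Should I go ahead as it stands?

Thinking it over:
My interpretation needs the two proteins to differ only at one side chain, so I should consider what happens to them before they reach the assay. E. coli has no LKB1 or CaMKK2, which leaves Thr172 essentially unphosphorylated. That suits the question, and adding an upstream kinase would defeat it. Cysteine oxidation during purification could alter the wild type selectively, but TCEP and fresh preparations make that unlikely to dominate.

Absence of an upstream kinase does not mean the complex emerges unmodified, though. It spends the night in cytoplasm containing millimolar ATP, where even weak basal activity can autophosphorylate β1 Ser108. That phosphate will survive both columns. It helps form the A-769662 pocket between the carbohydrate-binding module and the kinase domain, and activation without phospho-Thr172 depends strongly on it. My mutation sits in the activation loop of the very enzyme that installs it.

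If C176S slows autophosphorylation, I could purify a perfectly folded trimer with little phospho-Ser108 that responds poorly because it binds the drug poorly. Stoichiometry and melts would probably look normal, and all three preparations would agree. I would then credit the cysteine with relaying a signal that had barely been received. Could the assay itself even things out? Ten minutes with 200 µM ATP is unlikely to let a feeble kinase catch up, and extending the titration would not cleanly separate the explanations.

I'll make the proteins, but I won't assign a relay role on the present criteria. First I'll quantify Ser108 phosphorylation in every preparation by mass spectrometry, reading Thr172 in the same digest. If occupancy differs, I'll bring both to matched, high levels with a Ser108 kinase such as ULK1, repurify and remeasure before assaying. A selective loss of activation at matched occupancy, with basal catalysis retained, would support a relay. I can't say that the mutant will be underphosphorylated, but I am confident the risk is too large to leave unmeasured.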